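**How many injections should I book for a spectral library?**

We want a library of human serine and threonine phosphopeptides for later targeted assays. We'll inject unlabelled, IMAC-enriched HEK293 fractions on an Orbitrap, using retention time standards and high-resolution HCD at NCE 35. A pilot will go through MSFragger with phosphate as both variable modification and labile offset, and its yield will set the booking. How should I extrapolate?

**Best answer**

Your extrapolation rests on a search that allows for two outcomes, survival and loss of a fragile group, under conditions that strongly favour loss. When one outcome is rare, the candidates representing it supply little extra evidence. Their sheer number probably makes the error filter stricter for everything else too, although that mechanism is unconfirmed.

At your collision energy, most phosphate leaves during fragmentation, yet the variable modification still enumerates its intact positional forms. The pilot will understate what each injection can identify, and you could book instrument time to chase peptides whose spectra you already hold.

Settle the search before drawing the curve. Around NCE 35, labile offsets alone yield about 15% more label-free matches than hybrid searching, and they handle multiply phosphorylated peptides as well. Delete the phosphate variable modification, use offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, and enable delta mass localization with a −18.01056 fragment remainder. Validate with Percolator at 1% FDR, then assign sites with PTMProphet in lability mode, omitting its phosphoric acid loss.

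Don't simply cut the booking by 15%, because many added matches may repeat known peptides. Plot cumulative, confidently localized phosphopeptides against pilot injections, and book from where that curve flattens.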